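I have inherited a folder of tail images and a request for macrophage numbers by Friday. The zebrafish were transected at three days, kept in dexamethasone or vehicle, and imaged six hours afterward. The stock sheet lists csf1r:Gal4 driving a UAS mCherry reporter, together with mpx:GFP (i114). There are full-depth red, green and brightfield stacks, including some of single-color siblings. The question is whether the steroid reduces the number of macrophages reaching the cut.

My first decision is whether a red leukocyte can be taken as a macrophage. With mpeg1:mCherry (gl23), I could not assume that, because the line also lights up some neutrophils. Alongside i114, those make up around a seventh of the labeled cells at a tail wound of this age, and I would have to move evenly double-colored cells into the neutrophil column.

Here, however, csf1r drives the red signal. That reporter does not label the mpx:GFP population, so the ordinary red count is appropriate. It does label pigment cells, which I will leave out as usual.

I will work in this order:

1. I will hide the treatment names so that they cannot influence my scoring.
2. I will set thresholds and check bleed-through on the single-color siblings, then hold those settings constant.
3. I will draw the same region in every fish, from the end of the caudal vascular loop to the cut edge.
4. I will step through the slices, separate touching cells, and mark each red cell once. I will exclude pigment cells by their flat, superficial appearance, with help from brightfield.
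5. I will record one macrophage total for each larva.
6. I will restore the group names and report the difference between steroid and vehicle with a confidence interval, using larvae as the replicates and accounting for clutch if there is more than one.

I have no reason to subtract a percentage or request another cross. Borrowing a correction from a different transgene would simply remove real macrophages. If the treated fish have convincingly fewer red leukocytes in that region, I can report that fewer macrophages are present at the wound at six hours.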